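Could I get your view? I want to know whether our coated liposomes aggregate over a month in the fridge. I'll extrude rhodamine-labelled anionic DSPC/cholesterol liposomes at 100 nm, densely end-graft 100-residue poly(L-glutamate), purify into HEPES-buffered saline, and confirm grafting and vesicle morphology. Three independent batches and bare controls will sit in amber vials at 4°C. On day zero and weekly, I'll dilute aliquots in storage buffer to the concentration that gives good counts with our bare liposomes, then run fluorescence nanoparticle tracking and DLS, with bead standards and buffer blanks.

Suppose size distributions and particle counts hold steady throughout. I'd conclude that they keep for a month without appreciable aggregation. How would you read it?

My first thought is whether anything in storage would make these particles stick, and then whether the measurements could miss it. Near neutral pH, poly(L-glutamate) is highly charged, so a dense layer should repel neighbouring vesicles both electrostatically and sterically. Acid could collapse the chains and calcium could bridge them, but ordinary HEPES-buffered saline provides neither, and cooling raises its pH slightly. DSPC with cholesterol also crosses no melting transition between the fridge and the instrument. Stability would be a physically sensible result.

Dilution is the most plausible way to hide aggregation, since tracking needs very dilute samples and loose clusters could separate. However, you are diluting into storage buffer, so pH and salt stay the same, and I see no evident attraction between these like-charged coats to produce such clusters. Fused or firmly stuck vesicles would survive dilution and be measured.

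Borrowing the working concentration from bare liposomes could mislead if the coat greatly changed their visibility or made them interact. Both carry the same dye, polyglutamate should not appreciably quench it, and the particles will be far apart compared with the coat thickness. Each batch is also compared with its own starting value. Bleaching or dye loss would tend to lower counts rather than hold them steady, and DLS does not depend on the label.

Finally, tracking could miss a few large aggregates, but DLS is especially sensitive to those. If substantial material clumped and settled out of view of both methods, particle counts would fall. The bead standards and blanks cover instrument drift and background.

None of these risks holds up well enough to justify a change, so I would go ahead as planned. With steady sizes and counts across all three batches, I would be fairly confident that the risk of appreciable aggregation is low over a month at 4°C in this buffer.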